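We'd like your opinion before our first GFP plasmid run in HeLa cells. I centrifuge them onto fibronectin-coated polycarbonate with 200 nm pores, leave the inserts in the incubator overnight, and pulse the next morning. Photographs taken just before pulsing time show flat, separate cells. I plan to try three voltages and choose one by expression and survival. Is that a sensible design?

Yes, go ahead. The surface becomes a concern when cells are pulsed within minutes of spinning, because they probably have not yet sealed over the pores, and an alumina coating can then help greatly. Yours attach overnight and are visibly spread, and fibronectin is an established choice for that schedule.

Keep your membranes and run the three voltages, with untreated and plasmid-free pulsed controls. At 48 hours, measure GFP and count the cells. Choose the lowest voltage that gives enough expressing cells with acceptable loss.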